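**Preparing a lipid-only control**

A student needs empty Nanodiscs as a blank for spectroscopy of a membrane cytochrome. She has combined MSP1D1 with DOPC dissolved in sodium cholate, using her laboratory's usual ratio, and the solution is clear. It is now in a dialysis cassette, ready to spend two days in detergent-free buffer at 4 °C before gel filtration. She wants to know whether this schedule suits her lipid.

Dialyse in the cold as planned, changing the large buffer volume several times to carry away the cholate. DOPC remains fluid at 4 °C. Fluidity alone is insufficient when methyl-β-cyclodextrin is used, apparently because detergent then disappears too quickly for lipid exchange to follow. Such reactions call for 10–15 minutes near 30 °C before cooling. Here, however, cholate leaves slowly through a membrane, giving the lipid and scaffold hours to organise. No warm step is called for, and the student can collect her discs by routine gel filtration.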